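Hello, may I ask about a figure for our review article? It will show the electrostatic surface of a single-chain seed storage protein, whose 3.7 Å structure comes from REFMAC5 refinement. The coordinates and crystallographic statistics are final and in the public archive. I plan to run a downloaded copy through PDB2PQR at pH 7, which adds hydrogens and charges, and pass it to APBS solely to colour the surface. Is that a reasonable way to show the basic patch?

Yes, that is the standard route. Hydrogens become a concern when you refine a single-chain protein in REFMAC5 against data worse than 3 Å, where riding hydrogens usually raise R free by about half a percentage point. Your coordinates and statistics are already final, and your copy goes only to an electrostatics calculation. Nothing is refined against reflections, so that penalty cannot arise. Let PDB2PQR add the hydrogens and charges at pH 7, calculate the potential in APBS, and colour the surface to show your basic patch.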